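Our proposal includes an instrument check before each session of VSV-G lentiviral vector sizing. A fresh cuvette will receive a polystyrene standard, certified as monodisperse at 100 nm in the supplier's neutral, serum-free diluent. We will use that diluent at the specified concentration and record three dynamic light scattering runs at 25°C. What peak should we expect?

Review: This equates one scattering object with one particle, which overstates size whenever particles travel in groups. The neutral, serum-free liquid caught my eye, because purified VSV-G vector forms 400–500 nm clusters under such conditions, and more serum per virion disperses them.

That behaviour, however, needs viral envelopes that stick to each other, probably through glycans. This cuvette holds only plastic beads, under the very conditions in which they are certified to be separate. Expect one narrow peak near 100 nm. Run the standard as written, without added serum, and accept the instrument if the mean falls within the certificate's tolerance.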